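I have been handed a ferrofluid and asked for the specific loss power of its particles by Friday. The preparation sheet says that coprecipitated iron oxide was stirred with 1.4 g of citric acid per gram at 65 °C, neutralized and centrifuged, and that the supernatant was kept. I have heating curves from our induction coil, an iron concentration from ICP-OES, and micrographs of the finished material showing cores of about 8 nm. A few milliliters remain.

My first thought is to divide the watts by a mass calculated from the ICP result, but that warm acid step matters. Citric acid etches iron oxide into soluble complexes and fragments below about 3 nm. Both stay in the supernatant and register as iron, yet barely heat. They could easily hold half the iron, making the particles look half as good as they are. I need the magnetic oxide mass in this particular batch.

I will seal a known volume of the finished fluid in a magnetometer holder, freeze it at 250 K, and record moment against field up to about 5 T. After subtracting the diamagnetism of the water and holder, I will fit the linear high-field region and extrapolate to zero field. The intercept is the spontaneous moment, m₀. Simply taking the 5 T reading would let paramagnetic iron back in.

The magnetic oxide concentration is c = m₀/(σ × aliquot volume), which in SI units comes out in kg/m³, the same as mg/mL. For bare cores of this size, I will take a specific magnetization σ of about 50 A·m²/kg. A bulk value would shrink the mass and inflate my answer.

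Next I will calculate P = sample heat capacity × dT/dt, correcting for background heating and heat loss. Then SLP = P/(c × heated volume), with the mass in grams. Dividing by 0.70 gives watts per gram of magnetic iron.

The ICP result becomes my cross-check through the magnetic fraction, F = 0.70c/(total iron concentration). A citrate-free dispersion of the same particles should give about one; otherwise I must revisit σ and the calibrations. A low F should come with a positive high-field slope and a low-temperature upturn in field-cooled magnetization, although neither separates complexes from fragments.

My report will include σ, F, field amplitude and frequency. Since SLP is proportional to σ, I will carry that uncertainty through.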